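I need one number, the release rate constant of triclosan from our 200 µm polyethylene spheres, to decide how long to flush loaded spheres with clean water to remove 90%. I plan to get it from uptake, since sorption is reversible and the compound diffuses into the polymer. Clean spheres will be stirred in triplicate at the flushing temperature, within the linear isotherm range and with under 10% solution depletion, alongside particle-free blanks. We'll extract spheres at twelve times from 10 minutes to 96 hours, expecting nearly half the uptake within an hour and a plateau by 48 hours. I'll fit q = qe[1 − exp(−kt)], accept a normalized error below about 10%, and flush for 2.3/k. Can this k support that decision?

For this k to set the flush time, release must mirror uptake, the uptake measurement must be clean, and one exponential must describe the curve as far as 90% completion.

The first two are well supported. Reversible sorption in the linear range, at the same temperature and with little depletion, should make fractional release follow fractional uptake, provided the flush is comparably mixed and keeps the water nearly free of triclosan. Blanks reveal vessel losses, and extracting the spheres measures uptake directly.

The third rests only on the habit of quoting a rate constant. A diffusing compound leaves the outer shell quickly and the core slowly, so the apparent constant falls as the sphere empties. A single exponential would be appropriate if the surrounding water film controlled transfer, but nothing stated establishes that. Indeed, an exponential that is half complete in about an hour is 99% complete within seven hours. If the plateau really takes a day or two, the curve has a much slower tail.

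The difference is large enough to matter. An exponential reaches 90% at 3.3 times its half-time, whereas diffusion in a uniform sphere takes about six times. With a one-hour half-time, a fit dominated by the rise would give k near 0.7 per hour and a flush of roughly 3.3 hours. Diffusion would then leave about 23% in the spheres, more than twice the target. A spread of particle sizes could lengthen the tail further.

The error criterion would not reliably catch this. Early points near zero and late points on the plateau fit easily in absolute terms, so the average error can fall below 10% while the curve is systematically wrong where the decision is made. Triplicates would only make that biased estimate more precise.

The experiment is therefore suitable, but I would not accept 2.3/k as the flush time. Keep the uptake design, place several of the twelve samples between about 4 and 24 hours, and flush for the time at which measured uptake reaches 90% of the plateau, using a spherical diffusion fit to interpolate. Expect about six hours or longer. Since that transfer depends on the flushing conditions, extract one flushed batch to confirm that no more than 10% remains.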